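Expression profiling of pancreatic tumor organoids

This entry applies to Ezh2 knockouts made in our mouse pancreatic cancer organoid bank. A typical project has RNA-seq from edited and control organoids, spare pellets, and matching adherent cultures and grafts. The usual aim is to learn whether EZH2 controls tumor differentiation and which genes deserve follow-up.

1. Draw expectations from organoid evidence, because the responding genes depend on culture format. In mouse lung adenocarcinoma, Ezh2 loss activates Hox genes only in monolayers. Tumoroids preserve H3K27me3 there and induce lineage genes that lose it, such as Foxp2. Pancreas may behave differently, so test this pattern below.

2. Verify knockouts by EZH2 and global H3K27me3 blots, since Hox silence is compatible with successful editing.

3. Compare genotypes within organoids, adherent cells and sorted grafts separately, as pooling hides opposite responses. Record medium and cell cycle state, which may contribute.

4. Examine unfiltered Hox counts and list silent genes as unexpressed. Ratios of background reads mean nothing.

5. Map organoid H3K27me3 to see where repression could lift. Prioritize genes with at least twofold peak loss that increase in both organoids and grafts (log fold change above 0.5, FDR below 0.05).

6. Restore active and catalytically dead EZH2 in parallel. Repression by the active form alone supports dependence on methylation.

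7. Evaluate drug leads in organoids and mice, because adherent cultures can conceal sensitivities.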